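Twenty minutes in ordinary buffered saline can kill yeast mutants that cannot make the sugar trehalose, probably by osmotic shock. Anyone who dilutes them in it before counting colonies will underestimate how many were alive. More generally, a preparation step can create a weakness that is then attributed to the specimen.

**Exercise**

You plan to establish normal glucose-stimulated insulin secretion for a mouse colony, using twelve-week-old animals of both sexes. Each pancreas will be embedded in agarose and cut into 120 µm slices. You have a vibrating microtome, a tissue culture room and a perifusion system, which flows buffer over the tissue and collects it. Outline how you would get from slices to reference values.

**Solution**

Living material must pass through a harsh step before its normal performance is judged. Cells react to such treatment, so their output can reflect the preparation as much as the animal. Slicing takes the place of dilution, and insulin release that of the colony count. We should therefore suspect that immediate measurements would set the reference too low.

The remedies differ, because a diluent can be replaced, whereas slices have to be cut. What helps in human pancreas is time. Cutting temporarily weakens its glucose response, probably through stress, and several hours of washing don't seem to repair this. Its baseline is best measured after about 24 hours in well-oxygenated culture.

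For mice, that needs checking. Divide consecutive slices from each pilot animal between same-day and next-day runs. Start from the human conditions: gas-permeable dishes at 30 °C, up to three slices in 1 mL of medium with protease inhibitors, renewed every 8–12 hours. If the ratio of stimulated to basal secretion improves, build the day's rest into every reference measurement.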